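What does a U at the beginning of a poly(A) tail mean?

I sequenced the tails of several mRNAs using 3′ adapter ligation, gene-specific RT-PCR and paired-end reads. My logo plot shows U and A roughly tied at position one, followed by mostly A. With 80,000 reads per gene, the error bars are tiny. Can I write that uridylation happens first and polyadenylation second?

Not yet. This protocol can give that tie even where other techniques see hardly any enrichment. Your error bars describe sampling, and no analysis of those 80,000 reads can rule out a bias common to them all.

Get ribodepleted RNA-seq from matching material, prepared without adapter-anchored, gene-specific PCR. For each gene, find a few dozen junction-spanning reads and compare whether U occurs, how often, and where. If the peak recurs, look for U followed by A within individual reads before suggesting an order. Until then, say that it may be technical.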